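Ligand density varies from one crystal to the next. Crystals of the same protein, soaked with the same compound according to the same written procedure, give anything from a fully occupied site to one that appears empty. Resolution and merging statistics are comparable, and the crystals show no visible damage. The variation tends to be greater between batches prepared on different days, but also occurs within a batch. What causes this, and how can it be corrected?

The likeliest cause is that the crystals see different concentrations of dissolved compound, especially if you work near its solubility limit. Differences between days point to solutions, while those within a batch point to crystals and handling. I would check these in order.

1. Compound delivery may vary because DMSO stocks absorb water, degrade or precipitate on dilution. Use single-use aliquots, premix and spin one soaking solution, and transfer crystals into 5 to 10 µL of it instead of dosing their growth drops.

2. Ligand may wash out during cryoprotection, which can take only seconds for a weak binder. Include it at the full soaking concentration, or combine the soak and cryoprotectant.

3. Soaks may not reach equilibrium, since doubling crystal thickness roughly quadruples diffusion time. Choose small, similar crystals, remove any skin, and soak several times longer in a sealed well.

4. Drop conditions may drift, as pH, temperature and evaporation affect affinity and solubility. Use one batch of stabilising solution, check its pH with compound present, and keep temperature and crystal age consistent.

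5. The crystals may include similar-looking forms with different access to the site. Compare cells, space groups and nearby loops, and seed from the form that binds.

Start with your existing data, estimating occupancy by one refinement protocol with ligand B factors held near those of neighbouring residues. Dependence on stock or day suggests the first or fourth cause, dependence on size the second or third, and clustering by cell the fifth.

Then compare three groups of about four crystals on one day: your current procedure, fresh premixed solution with ligand in the cryoprotectant, and that same improved soak left overnight. Measuring the spun solutions by UV or HPLC will show how much compound is really dissolved. Aim for at least ten times Kd, typically 1 to 10 mM if solubility allows.

If the scatter persists, cocrystallise. Meanwhile, avoid merging occupied and empty datasets, and try PanDDA if you have a few dozen isomorphous ones.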